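Claudin-23, a cell junction protein, runs at about 32 kilodaltons on a blot when made in cells lacking other claudins. In colon cells it can appear near 130, probably as an assembly. Cut your membrane around 32, and you throw the evidence away.

Now think of mobile DNA elements that drag neighbouring sequence with them. Count only long passengers that match one genomic site, and you miss the short or shared ones. Both procedures define a real result too narrowly.

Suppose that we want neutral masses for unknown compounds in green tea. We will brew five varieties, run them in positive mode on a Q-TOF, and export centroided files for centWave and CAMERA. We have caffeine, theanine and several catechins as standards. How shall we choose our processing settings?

Whatever we choose will reject signals unseen, and unusual or slight ones will go first. Our scissors are centWave's prefilter, which by default requires three scans at intensity 100. Our short passengers are weak adducts and fragments. Lose those, and CAMERA has only single ions, which give no masses.

On centroided TripleTOF data, the default can remove most companions while the protonated peaks look fine. Whether our instrument suffers depends on its intensity scale. So list the standards' companions from raw spectra, start with `prefilter = c(0, 0)`, and compare with the default. Be lenient about matching peak shapes, and tighten nothing that costs a standard its companions.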